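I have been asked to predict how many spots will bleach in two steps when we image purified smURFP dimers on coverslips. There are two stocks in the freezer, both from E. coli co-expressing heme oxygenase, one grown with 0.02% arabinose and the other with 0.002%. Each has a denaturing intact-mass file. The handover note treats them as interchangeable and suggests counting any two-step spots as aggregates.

I cannot treat these stocks alike. Strong induction probably outstrips biliverdin supply, so I expect mostly empty chains at 0.02% and mostly filled ones at 0.002%. Both sites can load, so two steps need not mean aggregation.

Those expectations are tentative. I will sum each file over both species, deconvolute, and take f = holo/(apo + holo), assuming equal response. If sites fill independently, which I have not established, f/(2 − f) of visible dimers carry two chromophores. Double steps should then be uncommon in the first stock and predominant in the second.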